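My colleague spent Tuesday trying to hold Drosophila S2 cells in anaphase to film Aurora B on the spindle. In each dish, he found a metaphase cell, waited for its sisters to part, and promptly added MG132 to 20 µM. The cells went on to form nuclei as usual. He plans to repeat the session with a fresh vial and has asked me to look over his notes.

Fresh drug is unlikely to help, because MG132 acts too slowly in S2 cells to save cyclin B when added at separation. That schedule suits human U2OS and RPE1 cells. He should instead mark many metaphase cells, take baseline images, and dose them together at 20 µM. Imaging about every five minutes for at least two hours, he should keep those that begin anaphase roughly 30–60 minutes after addition. Earlier cells will generally exit, and the rest will probably stay in metaphase. This window is based on few cells, so he should check it against his own outcomes.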